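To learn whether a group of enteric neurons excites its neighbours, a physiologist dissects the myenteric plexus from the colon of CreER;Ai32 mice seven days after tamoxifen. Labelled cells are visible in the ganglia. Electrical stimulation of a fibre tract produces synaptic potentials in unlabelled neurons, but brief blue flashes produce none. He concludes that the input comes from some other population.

**Why is his conclusion premature?** Fluorescence does not establish that light triggers spikes. One week after recombination, photocurrent may still be far below threshold.

**What should he change first?** He should allow three weeks or more. That guidance reflects one dorsal horn line, so he should track enteric photocurrents over time, using 500 ms illumination at −70 mV.

**When can he trust a negative result?** He must first test labelled neurons from rest at 0.1, 2 and 10 Hz, then map with the same light at a frequency that consistently fires them.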